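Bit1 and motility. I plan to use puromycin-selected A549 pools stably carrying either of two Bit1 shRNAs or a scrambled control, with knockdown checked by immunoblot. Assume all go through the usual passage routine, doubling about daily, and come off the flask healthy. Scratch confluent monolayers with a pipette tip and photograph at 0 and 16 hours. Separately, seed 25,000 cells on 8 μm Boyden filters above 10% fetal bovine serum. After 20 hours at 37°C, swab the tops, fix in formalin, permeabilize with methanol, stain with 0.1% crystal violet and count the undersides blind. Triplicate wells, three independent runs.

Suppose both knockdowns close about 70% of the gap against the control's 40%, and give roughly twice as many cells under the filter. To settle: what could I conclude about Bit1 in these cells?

Both readouts register where cells end up, so extra cells could in principle pass for faster cells. Your pools all double about daily, though, which means roughly 1.8-fold growth in 20 hours for each. To double the filter count by division alone, the knockdowns would need a doubling time near 11 hours, which would be obvious at passage. A small growth difference is also unlikely to turn 40% closure into 70% in 16 hours.

Survival deserves a thought because Bit1 promotes death after detachment, and you suspend the cells to seed the filters. However, about half the controls would have to be lost while the knockdowns were spared. A549 cells are fairly resistant to anoikis and reattach within a few hours, so that is implausible. The scratch assay also uses cells that remain attached. If motility were unchanged, you would expect similar closure and filter counts across the pools.

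An off-target effect or a quirk of selection could alter movement, but it would have to arise with two different hairpins, each in a pooled population. That is unlikely if the blot confirms both knockdowns.

You could conclude that lowering Bit1 increases A549 migration, both as a sheet and through pores, and therefore that endogenous Bit1 restrains motility in these cells under these conditions. Growth or survival differences would not reasonably account for effects this large. The result leaves open the mechanism and whether invasion through matrix also changes.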